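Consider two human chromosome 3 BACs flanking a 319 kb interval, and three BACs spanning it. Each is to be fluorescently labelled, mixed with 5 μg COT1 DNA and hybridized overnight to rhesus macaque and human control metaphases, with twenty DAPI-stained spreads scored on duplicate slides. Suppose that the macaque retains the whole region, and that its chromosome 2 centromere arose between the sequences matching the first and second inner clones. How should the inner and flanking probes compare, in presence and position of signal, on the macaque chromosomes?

A BAC gives a signal wherever enough matching sequence is available for hybridization. Human and rhesus DNA are roughly 93–94% identical in alignable regions, and each BAC covers on the order of 100–200 kb, so a retained region offers ample target. COT1 DNA suppresses the dispersed repeats, leaving the unique sequence to mark the locus. Macaque chromosome 2 is the counterpart of human chromosome 3, so that is where the probes should land.

Could a technical failure leave an inner clone dark and imitate a deletion? It would take a bad probe, poor slides or inadequate hybridization. Overnight incubation is normally sufficient between species this close, a faulty probe would also fail on the human control, and duplicate slides with twenty spreads scored guard against local failures. The macaque signals may be somewhat weaker, but there is no reason here to expect any to vanish.

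Position then follows from where the centromere formed. An established macaque centromere contains a large block of alpha satellite DNA, which pushes apart sequences that were once neighbours. In humans, the five clones lie too close together to resolve at metaphase and appear at essentially one spot on a chromosome 3 arm. In the macaque, the satellite block lies between the first and second inner clones, dividing the set into two groups without removing their targets.

All five probes should therefore give signals on both copies of macaque chromosome 2, close to the primary constriction. The first inner clone will sit with its neighbouring flanking probe on one side of the centromere, and the second and third inner clones will sit with the other flanking probe on the opposite side.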